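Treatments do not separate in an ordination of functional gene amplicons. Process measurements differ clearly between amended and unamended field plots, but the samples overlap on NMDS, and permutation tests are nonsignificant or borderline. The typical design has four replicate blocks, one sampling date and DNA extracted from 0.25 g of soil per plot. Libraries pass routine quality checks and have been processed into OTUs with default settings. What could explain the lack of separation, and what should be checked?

Most likely the amendment changed activity or abundance without much changing composition, which is all the ordination measures. Low power is the next suspect. Check the statistics first, since that costs nothing.

- Rates can shift through substrate supply or enzyme activity alone. Run qPCR on the existing extracts, and compare potential rates under standard conditions. Higher copy numbers suggest growth, while similar potentials point to field conditions driving the difference.
- Block variation may mask the effect. Include block in PERMANOVA, view a partial dbRDA conditioned on block, and check dispersion. With two treatments in four blocks, permuting within blocks gives a minimum p of 0.125, so emphasize effect size.
- A 0.25 g sample may represent a plot poorly. Extract a few plots in triplicate, and if replicates differ as much as plots do, homogenize about ten cores per plot and pool three extractions.
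- Default processing may blur the signal. Remove off-target and frameshifted sequences, then compare ASVs, OTUs and clade totals. For very diverse genes such as nrfA, abundance-based greedy clustering can absorb distinct sequences into large OTUs and hide differences. It may not matter for your gene, so check against mothur's OptiClust at 97% over about ten rarefactions, using the full table because the signal can lie in rarer OTUs.
- The primers may miss the responsible organisms, such as clade II nosZ or comammox. Check their coverage and assay the missing groups.

If these show nothing, report a process response without a detectable compositional shift. Next time, add blocks and sample at peak activity, freezing soil for RNA.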